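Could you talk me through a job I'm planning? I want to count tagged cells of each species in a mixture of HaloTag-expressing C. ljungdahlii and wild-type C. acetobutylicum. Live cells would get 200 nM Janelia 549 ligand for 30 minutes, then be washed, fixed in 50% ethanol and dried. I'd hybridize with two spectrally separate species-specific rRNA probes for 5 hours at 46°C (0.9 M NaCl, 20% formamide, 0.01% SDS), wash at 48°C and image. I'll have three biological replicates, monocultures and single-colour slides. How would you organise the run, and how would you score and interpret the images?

Let's first check the ligand supply. At 200 nM we have about 10^14 molecules per millilitre, or roughly a million per cell at 10^8 cells per millilitre. That comfortably exceeds a plausible 10^4 to 10^5 tags per cell, and binding takes minutes once the ligand is inside. We should keep cell density near that level.

Will the signal survive five warm hours? The dye is stable and covalently attached, so even unfolding HaloTag won't release it. Ethanol doesn't crosslink, but precipitated protein inside a Gram-positive wall should largely stay put, and 0.01% SDS is mild. Some dimming is likelier than loss of the positive population, and the tagged monoculture will show how much.

Could we assign a tag to the wrong species? Bleed-through or overlapping rods could do that, especially for rare events, so we choose probe dyes well away from Janelia 549, image sequentially and exclude unresolved clumps.

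We can run this as planned, taking mixtures and monocultures through labelling, fixation and hybridization together. We set spectral corrections from single-colour slides and the tag threshold from ligand-treated wild-type cells. Then we outline cells in transmitted light, assign species by probe and score the tag independently, reporting tagged over total for each species and replicate, with double-probe and unlabelled cells listed separately. We expect tags mainly in C. ljungdahlii, at about its monoculture frequency. Isolated tagged C. acetobutylicum above the control rate would suggest material transfer, though not gene transfer by itself.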